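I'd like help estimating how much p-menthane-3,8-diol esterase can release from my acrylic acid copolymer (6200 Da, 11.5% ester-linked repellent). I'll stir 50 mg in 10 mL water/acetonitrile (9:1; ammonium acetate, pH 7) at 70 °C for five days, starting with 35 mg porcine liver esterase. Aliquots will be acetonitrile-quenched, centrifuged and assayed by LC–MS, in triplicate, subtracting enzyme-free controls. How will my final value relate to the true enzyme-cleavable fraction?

The enzyme must stay active long enough to exhaust the accessible esters. Near 32 °C, gradual decay would be the question, but at your 70 °C, with 10% acetonitrile, porcine liver esterase should denature within roughly minutes. Loading 35 mg buys little time, and hindered polymer-bound esters react slowly. Subsequent release will be mainly chemical hydrolysis, which your controls subtract, so an early plateau could falsely suggest completion.

Run at about 30–37 °C, check activity with p-nitrophenyl acetate, and add fresh enzyme until release stops increasing. As planned, your corrected value will probably be near zero and will underestimate any substantial enzyme-cleavable fraction.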